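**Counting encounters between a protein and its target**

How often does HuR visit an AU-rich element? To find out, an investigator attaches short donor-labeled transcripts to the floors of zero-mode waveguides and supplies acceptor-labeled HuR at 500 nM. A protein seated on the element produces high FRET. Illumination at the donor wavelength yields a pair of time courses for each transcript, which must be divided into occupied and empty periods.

Two processes raise the acceptor signal in these wells. Specific binding does so at the donor's expense. Adsorption of labeled protein to the surface does so with no donor change, even though only the donor is deliberately excited. FRET efficiency increases in both cases, so thresholding it records visits that never happened.

To separate them, multiply acceptor intensity by the squared donor displacement: **A × (D − D0)²**. Use intensities corrected for background and bleed-through, with D0 equal to the median upper donor level of that particular transcript. Remove donor blinks and bleaching beforehand, since a dark donor combined with stray acceptor light also scores highly.

Adsorption alone now lies near zero. Place one boundary per trace between this floor and the events in which the channels clearly move oppositely, and label higher frames occupied. Never pool raw scores, because a well twice as bright scores eight times higher.

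The calculation needs a stable D0 and a distinct donor drop, and it cannot provide distances. Evidence for it is limited, so test a nonbinding element with 500 nM labeled HuR. A protein-free blank cannot reveal adsorption.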